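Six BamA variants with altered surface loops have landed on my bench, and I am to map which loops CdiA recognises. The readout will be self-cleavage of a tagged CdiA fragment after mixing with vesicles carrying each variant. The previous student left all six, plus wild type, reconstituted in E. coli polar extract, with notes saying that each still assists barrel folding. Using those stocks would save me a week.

I need to remake them in DMPC. In extract, even wild-type BamA yields no detectable CdiA cleavage, so every loop would look essential. Folding competence is no guide, because CdiA seems to dock and then insert itself. The known permissive lipids are saturated C10–C14 PCs, with DMPC at the top. I will compare each variant's cleaved fraction after four hours at 25 °C against wild type and empty DMPC liposomes. Wild type should be mostly cleaved and empty vesicles only about a tenth, leaving ample room to rank the variants.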